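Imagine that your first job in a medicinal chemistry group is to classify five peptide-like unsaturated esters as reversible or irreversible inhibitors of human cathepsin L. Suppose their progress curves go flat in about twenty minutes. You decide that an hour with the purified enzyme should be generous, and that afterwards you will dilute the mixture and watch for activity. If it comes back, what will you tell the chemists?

You can tell them that it comes back after an hour, and that is all. With some of these esters, wait twelve hours before diluting and you get a few percent at best. A flat progress curve tells you that the enzyme has stopped. It can't tell you whether the inhibition has finished changing.

My bet is that a complex forms in minutes, still able to fall apart, and then spends hours turning into a permanent adduct, though it could just be tightening its reversible grip. And here's the awkward part: a reversible aldehyde shows that same collapse in recovery.

So what do you do at the bench? You set up two preincubations, one hour and twelve hours, with 100 nanomolar enzyme and 500 nanomolar ester. Each gets a known reversible inhibitor, a known irreversible one, and its own vehicle tube. Why its own? Because cathepsin L loses upwards of a third of its activity during the extra wait, and you mustn't credit that to your compound.

Then dilute a hundredfold into substrate at about five times Km. Twenty micromolar Cbz-Leu-Arg-AMC will do, at pH 5.5 and 25 degrees Celsius. Watch for the trace to curl upward as the enzyme wakes up. Take the final steady rate, divide by the rate of the vehicle tube of the same age, and there's your recovery.

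Now compare. Nothing at either time? The short assay was enough for that compound. Plenty at both, and about equal? It's reversible over twelve hours. But if recovery shrinks, or turns up where you had none, take the twelve-hour sample through long dialysis and mass spectrometry. My first try would be a native spectrum with the free inhibitor removed. That measures survival in the gas phase, so turn the collision energy up, since even the aldehyde can hang on at low energy.

Give the chemists both numbers with their times, and withhold "irreversible" for a declining ester until the activity stays away and the adduct stays put.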